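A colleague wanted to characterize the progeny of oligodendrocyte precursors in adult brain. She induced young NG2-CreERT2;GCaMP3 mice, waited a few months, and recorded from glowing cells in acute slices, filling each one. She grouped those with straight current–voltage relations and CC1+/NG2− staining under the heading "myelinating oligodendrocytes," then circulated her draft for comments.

She should change the heading to "differentiating (putatively premyelinating) oligodendrocytes" and say that live fluorescence guided her choice. Her criteria fit both stages, but maturing cells lose GCaMP3 brightness, so those she could see were probably the less advanced ones despite the long wait. To keep the original label for any cell, she needs to trace its filled branches into sheaths containing myelin basic protein. As evidence for this bias is limited, she should also look for myelinating cells that become visible only with anti-GFP staining.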